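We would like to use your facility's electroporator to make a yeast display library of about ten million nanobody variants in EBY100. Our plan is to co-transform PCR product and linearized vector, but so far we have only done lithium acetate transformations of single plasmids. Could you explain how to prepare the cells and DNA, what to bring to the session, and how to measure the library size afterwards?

Ten million is realistic from two to four cuvettes using lithium acetate and DTT conditioning. For each, prepare 4 µg of thoroughly digested vector and 12 µg of insert with 40 to 50 bp of homology at each end, desalted and combined in under 20 µL of water.

On the day, grow 100 mL of EBY100 in YPD at 30 °C from OD600 0.3 to about 1.6. Wash twice in cold water and once in cold 1 M sorbitol with 1 mM CaCl2. Shake in 20 mL of 0.1 M lithium acetate with 10 mM DTT for 30 minutes at 30 °C, wash again in the cold sorbitol buffer, and resuspend to about 1 mL. That supplies two cuvettes and a small control, so scale as needed.

Bring the cells and DNA on ice, chilled 2 mm cuvettes, pipettes, tips, flasks and 1:1 YPD and 1 M sorbitol. Pulse 400 µL at 2.5 kV, 25 µF and 200 Ω, expecting 3 to 4.5 ms. Recover each in 8 mL of that medium for an hour at 30 °C.

Pool and plate tenfold dilutions on SD-CAA before expanding the rest in 500 mL of SD-CAA. After three days, library size is colonies times dilution factor times total volume divided by plated volume. Run a vector-only control for background, sequence about 20 clones, and freeze at least ten times the library size per vial.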